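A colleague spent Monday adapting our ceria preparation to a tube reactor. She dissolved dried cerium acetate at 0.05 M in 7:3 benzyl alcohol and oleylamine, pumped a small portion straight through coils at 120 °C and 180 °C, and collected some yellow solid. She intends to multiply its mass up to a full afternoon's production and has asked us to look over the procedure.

That extrapolation would overstate production, because it assumes the tube stays open. This mixture clogs heated tubing when fed by itself, and a brief run can end before that shows.

She should add a water stream and allow it to boil. The steam is thought to drive the organic droplets forward while ceria forms inside them. Fitting a back-pressure regulator would be a natural reflex, but it could cancel this effect.

The revised rig brings precursor at 2 mL/min and water at 1.5 mL/min together in an unheated T-fitting. Three 3 m lengths of 1 mm bore fluoropolymer tubing follow, at 120 °C, at 180 °C and for cooling. The end stays open, clamped in a vented bottle behind the hood shield. Particles gather in the phase beneath the emulsion and are washed with ethanol and cyclohexane.

She can anticipate around 16 mg of powder per minute, some twenty times a small flask's rate, with uniform crystals about twice as wide. Long-term fouling is uncharacterized, so she should weigh successive timed fractions before promising an afternoon's worth.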